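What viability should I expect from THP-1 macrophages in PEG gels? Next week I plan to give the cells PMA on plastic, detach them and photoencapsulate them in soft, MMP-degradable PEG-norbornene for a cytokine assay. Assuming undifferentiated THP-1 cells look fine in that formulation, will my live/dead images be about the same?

Those images will show cells that went through harvest and curing as macrophages, and such cells can survive poorly even where monocytes thrive. Neither the cause nor the size of the loss is established. Results differ between labs, so try about three gels in each order, checking viability before casting and on days 1 and 3. THP-1 cells differentiated inside this sort of gel stay highly viable for a week. If your assay allows either order, encapsulate monocytes, give them 200 nM PMA for 72 hours, and confirm CD11b and CD68 in spare gels.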